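Protease harvesting is meant to collect the cells that creep out of cultured heart tissue, leaving the tissue to supply more. Without serum, later yields can plunge, probably because the enzyme also digests the fibronectin that the cells grip. Fresh fibronectin is the recommended repair. In general, a removal step can cost you something needed for the next stage.

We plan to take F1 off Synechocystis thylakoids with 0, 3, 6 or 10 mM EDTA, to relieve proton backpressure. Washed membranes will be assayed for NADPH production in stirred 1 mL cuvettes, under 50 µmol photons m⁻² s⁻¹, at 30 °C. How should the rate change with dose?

This treatment also reaches a whole working surface, where anything lightly attached is liable to go.

- The protease corresponds to EDTA.
- The collected cells correspond to F1.
- The fibronectin corresponds to the phycobilisomes, the external antennae.
- The poor harvest corresponds to reduced light capture.

Gain and loss will pull against each other, making the lowest dose seem to achieve all that is possible.

For this system, expect all three doses to run about 35% above the control. That plateau is false, because EDTA carries off antennae with F1. To recover the full effect, strip at 10 mM and wash twice with 10 mM MgCl₂. Incubate both stripped and control membranes with purified phycobilisomes, at about 18 µg phycocyanin per 5 µg chlorophyll, for 20 dark minutes, and pellet. Then expect roughly double the control rate, as with a chemical uncoupler.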